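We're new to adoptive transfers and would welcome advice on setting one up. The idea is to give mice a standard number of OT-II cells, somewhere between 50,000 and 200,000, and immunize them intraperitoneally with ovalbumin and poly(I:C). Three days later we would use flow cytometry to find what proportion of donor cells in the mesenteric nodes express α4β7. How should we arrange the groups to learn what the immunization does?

Run your standard transfer alongside a group given just 5,000 cells. Transfers in your range produce a higher day 3 α4β7+ proportion than that small one, so a lone standard group mixes the immunization's effect with that of cell number.

Immunize both groups identically and collect all mesenteric nodes on day 3, since the difference disappears by day 5. Calculate each mouse's α4β7+ donor percentage, then subtract the small-transfer average from the standard-transfer average. Report that difference with its confidence interval, and state both numbers of cells transferred.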